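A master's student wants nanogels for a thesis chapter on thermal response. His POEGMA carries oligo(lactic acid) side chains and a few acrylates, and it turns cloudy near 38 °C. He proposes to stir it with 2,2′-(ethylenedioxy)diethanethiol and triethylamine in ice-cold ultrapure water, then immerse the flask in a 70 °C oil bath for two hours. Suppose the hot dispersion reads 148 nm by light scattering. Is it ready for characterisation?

The telling detail is that all three reagents start out in water.

**1. What does that mean for his product?**

Particles made by abruptly heating this mixture dissolve at 25 °C. His 148 nm reading offers no reassurance, because both temporary aggregates and lasting nanogels measure around 150 nm at 70 °C.

**2. How should he get lasting particles?**

He should start in tetrahydrofuran (THF). Into 1 mL of it go 0.5 mg of polymer, catalytic triethylamine and 97 µL of the dithiol at 0.97 g/L in THF. He drips this into 3 mL of salt-free water already at 70 °C, stirring hard in a vented flask under a fume hood. Heating continues for two hours, with the THF evaporating in the first.

**3. What qualifies the batch for his chapter?**

He follows size and intensity in pure water through cooling and reheating, expecting the diameter to nearly triple and then fall back. If it does, and a dithiol-free preparation dissolves, he proceeds with characterisation.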